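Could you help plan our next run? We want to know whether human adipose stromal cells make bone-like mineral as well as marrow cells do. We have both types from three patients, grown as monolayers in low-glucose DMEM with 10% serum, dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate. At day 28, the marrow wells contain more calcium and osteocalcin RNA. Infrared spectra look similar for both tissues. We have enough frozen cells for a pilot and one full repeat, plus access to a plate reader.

Replace the β-glycerophosphate with sodium phosphate so that both cell types get the same dose. At present, their alkaline phosphatase largely determines how much phosphate appears, and the amount changes with patient, differentiation and time since feeding. Phosphate influences osteocalcin as well as deposition, so your tissue difference may partly reflect exposure.

Blend 0.3 M solutions of dibasic and monobasic sodium phosphate at roughly 4:1 until the pH is 7.4, then sterile-filter. One millilitre per 100 mL of your medium adds 3 mM, for about 4 mM overall. Use 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES, which work but are not established optima.

Spend the pilot bracketing that phosphate dose in both cell types. Support for it comes from limited work with marrow cells, and outcomes elsewhere have been mixed. Measure phosphate in used medium early and late in culture to see whether yours stays level. Do not substitute 10 mM sodium phosphate. With about 2 mM calcium, that pushes the calcium-phosphate product to around 20 mM², where spontaneous precipitation is likely, and it can suppress collagen synthesis.

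For the full run, choose one shared dose and induce at confluence on gelatin-coated plates. Prepare fresh medium each week and change it twice a week for 28 days. Add induced wells without extra phosphate for every RNA comparison.

At harvest, use Tris-buffered saline for washing and fixation, keeping phosphate buffers away. Scrape the layers into 1 M hydrochloric acid, hold at 37 °C for 48 hours, and centrifuge. Read calcium with o-cresolphthalein complexone and phosphate with malachite green.

Compare both amounts and their molar ratio within each patient. Bone's calcium-to-phosphate ratio is about 1.63, and much lower values suggest precipitation even when spectra look alike. Protein-bound ions count too, so confirm the phase by X-ray diffraction. Expect a fairer comparison from this change, though not necessarily better mineral.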